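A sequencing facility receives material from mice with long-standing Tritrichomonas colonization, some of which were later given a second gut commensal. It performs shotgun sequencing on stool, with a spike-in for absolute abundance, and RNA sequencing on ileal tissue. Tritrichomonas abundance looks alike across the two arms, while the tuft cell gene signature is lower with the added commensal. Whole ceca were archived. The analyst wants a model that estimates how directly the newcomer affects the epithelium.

Begin with what generates each number. Let C be cecal burden, and approximate the tuft signature as T = a + b log C + dG, where G is 1 with the newcomer and 0 otherwise. The coefficient d represents whatever burden does not explain.

Stool abundance is F = sC, where s summarizes shedding. Nothing forces s to be equal between arms. If C falls while s rises, F stays put, however accurately it is sequenced.

Substitution gives T = a + b log F − b log s + dG. Because s is unmeasured, any difference in shedding is absorbed into the group coefficient. A model using stool can thus indicate suppression even when d is zero.

The remedy is to measure C. Run Tritrichomonas ribosomal DNA qPCR on the archived cecal contents, then fit T against log C, group and sex. A group gap at overlapping burdens suggests another mechanism, and a common line supports burden alone.

Ileal qPCR is too unreliable to replace C, and cecal succinate can stay high as T falls. This model is a simplification with limited, correlational support, so check whether C predicts T better than F does.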